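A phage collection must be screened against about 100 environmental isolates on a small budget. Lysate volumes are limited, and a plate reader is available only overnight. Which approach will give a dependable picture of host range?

I would use a two-stage agar spot assay, screening everything once and confirming positives by dilution. Clearing alone overestimates host range because concentrated lysates can kill without replicating.

1. Titre each phage on its usual host and prepare working stocks at about 10^8 PFU/mL in a 96-well plate.
2. Make lawns from fresh cultures in 0.4 to 0.5% top agar, using each isolate's preferred medium and temperature, with 1 to 5 mM calcium and magnesium.
3. Spot 2 to 3 µL with a multichannel pipette, including a buffer spot and a lawn of each phage's usual host. Two independent runs need about 0.5 mL of diluted stock per phage.
4. Read after overnight growth and again at 48 hours, or later for slow growers.
5. Retest every clear or turbid spot with tenfold dilutions, ideally in triplicate. Count an isolate as a host when individual plaques appear, and report efficiency of plating relative to the usual host.

Record which strain each lysate was grown on and keep to it, since that strain can shift host range without any mutation, possibly through DNA methylation. If an important phage looks narrow, grow it on a second host and compare both stocks at equal titre.

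Save the reader for ambiguous pairs and isolates that make poor lawns. Use 200 µL cultures at a starting OD600 near 0.05 and an MOI around 0.1, reading every 15 minutes alongside uninfected controls. Clumping and uneven growth make it less dependable as the main screen.

Square plates hold 48 spots comfortably, and drying them for 20 minutes before spotting stops drops from merging.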